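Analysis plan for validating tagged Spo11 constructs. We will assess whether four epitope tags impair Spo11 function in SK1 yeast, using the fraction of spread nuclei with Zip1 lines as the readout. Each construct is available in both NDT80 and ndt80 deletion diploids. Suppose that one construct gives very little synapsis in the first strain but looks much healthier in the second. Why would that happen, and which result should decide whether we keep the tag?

Prolonged ndt80 arrest restores synapsis in some severe spo11 hypomorphs, while others, in practical experience, hardly improve. This is established for BR1919-8B held 48 hours at 18°C, and we will not presume SK1 exempt. Continued DNA breakage is the likely cause, though existing breaks may instead gain time to engage the homolog; our discrepancy would prove neither. Although its ranking accuracy remains unmeasured against arrest, we will use unarrested scoring: one temperature, harvest at the synapsis peak found by time course, and at least 100 Red1-positive nuclei per strain. Those NDT80 counts will decide each tag.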